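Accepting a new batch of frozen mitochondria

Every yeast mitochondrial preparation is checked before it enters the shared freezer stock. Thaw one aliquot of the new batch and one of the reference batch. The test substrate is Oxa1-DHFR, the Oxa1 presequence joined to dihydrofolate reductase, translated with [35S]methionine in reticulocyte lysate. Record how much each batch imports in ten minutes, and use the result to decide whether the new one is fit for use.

1. Use the translation as it is. Do not precipitate it with ammonium sulfate and redissolve it in urea. This strong presequence imports less well afterwards, probably through losing lysate targeting factors, and faint bands make batches hard to judge.
2. Give 50 µg of each batch ten minutes at 30°C in import buffer with 2 mM ATP and 2 mM NADH to energise it. Prepare matching tubes without membrane potential to expose protease-resistant external DHFR.
3. Pipette neat lysate into each tube last, to 1%, and mix promptly. A precursor master mix in buffer can aggregate within minutes. If predilution is unavoidable, include the purified co-chaperone TOMM34 at 3 mg/ml. Serum albumin is no substitute.
4. Halt import by tenfold dilution in ice-cold 0.6 M sorbitol, 20 mM HEPES-KOH, pH 7.4. Remove external protein with 100 µg/ml proteinase K for 30 minutes on ice.
5. Compare background-subtracted mature signals. If both are weak, centrifuge diluted precursor alone at 30,000g for 15 minutes, because aggregated substrate can make sound mitochondria look faulty.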